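A shrinking signal from a platinum and nickel glucose electrode is easily read as falling glucose. Yet the signal declines even when the concentration is constant, possibly because gluconate, formed during measurement, remains attached to the nickel. A mildly negative voltage between scans limits the loss.

Coating graphite from flowing diazonium and iodide solutions holds a similar surprise. Below a certain flow, allowing more reaction time gives less film, probably because iodine has time to collect and quench the reactive radicals. In each case, the output seems to reflect how well a product is cleared as much as what the system can do.

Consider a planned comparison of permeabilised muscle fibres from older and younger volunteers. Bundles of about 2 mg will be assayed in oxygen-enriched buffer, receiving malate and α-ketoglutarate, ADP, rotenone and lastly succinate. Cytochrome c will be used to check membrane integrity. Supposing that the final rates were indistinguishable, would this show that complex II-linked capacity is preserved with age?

The fibres also work among their own uncleared products. Complex II stands where the nickel and the radicals stood, and its likely inhibitor is oxaloacetate, which α-ketoglutarate favours through transamination. In mouse brain mitochondria, this background leaves succinate rates at least 40% lower than glutamate does and can obscure a difference of about 20%. For human fibres that is only a suspicion, but equal rates might mean that both groups were inhibited.

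Preserved capacity would thus be unproven, because rotenone need not abolish the influence of earlier substrates. Oxaloacetate arises inside the mitochondria, so the appropriate way to clear it is metabolic. Assay paired bundles from each biopsy, one as planned and one with 10 mM glutamate replacing α-ketoglutarate, both with 2 mM malate. Titrate ADP, rotenone and succinate for fibres. Calculate suppression in each age group as 1 − (α-ketoglutarate-run rate / glutamate-run rate), and draw conclusions about capacity from the glutamate runs.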